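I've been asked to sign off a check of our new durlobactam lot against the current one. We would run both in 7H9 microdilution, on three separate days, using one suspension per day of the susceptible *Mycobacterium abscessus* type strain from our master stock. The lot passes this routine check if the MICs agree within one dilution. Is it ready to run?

Uneven inocula would be my first worry, except that both lots get the same suspension.

We would be accepting "no difference" from one assay format, which gives me pause, since a format can hide real differences. Broth does that with durlobactam: cells that have lost PonA1 can look almost normal there and be highly resistant on agar. The reason is unknown, but for resistance to be hidden, there must be resistant cells in the comparison.

We have none. The same susceptible strain sits on both sides, and only the powder varies. Broth gives that strain a measurable MIC, and a grossly weak lot would push it up. I'll approve the plan as written, with the usual growth and sterility wells.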